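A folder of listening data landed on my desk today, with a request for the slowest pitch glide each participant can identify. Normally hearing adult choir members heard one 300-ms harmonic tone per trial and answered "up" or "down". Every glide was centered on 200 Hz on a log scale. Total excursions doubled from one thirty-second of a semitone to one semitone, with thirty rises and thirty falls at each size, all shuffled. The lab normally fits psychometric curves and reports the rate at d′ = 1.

Before fitting single-glide labels, I should ask whether overall pitch height could have steered them. That happens when frequency is roved between trials, or when steep sweeps reach far above the others. Listeners then call the high sounds "up", a single bias term cannot describe their answers, and an odd-one-out task with matched ranges is preferable.

Here every tone has the same center, and none strays more than half a semitone from it. There are no high and low trials to pull answers in opposite directions. A general fondness for one button is ordinary bias, which d′ handles. I will use the lab's routine.

1. I will convert each excursion to octaves per second by dividing the semitones by 12 and then by 0.3. The largest comes to about 0.28 octaves/s.
2. For each singer and rate, I will count correct answers to rises and falls separately.
3. I will fit the probability of answering "up" against signed rate, with falls negative, using a cumulative Gaussian and binomial maximum likelihood. Its midpoint will absorb any button preference, and a small lapse term will cover slips of attention.
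4. I will lay each curve over the observed proportions to confirm that it fits.
5. At each rate, I will take the fitted proportions correct and calculate d′ = z(P_rising) + z(P_falling), where z is the inverse of the standard normal distribution function.
6. I will find the rate at which d′ reaches 1, about 69% correct for an unbiased listener. If the crossing lies outside the tested rates, I will say so without extrapolating.
7. I will resample trials within each rate and direction, refit, and obtain a confidence interval.

The report will give each singer's threshold and interval, along with the criterion, duration and center frequency. The existing data are enough for this job.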